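Motif enrichment tests aim to identify the proteins whose DNA binding sites are disrupted by genetic variants. Run across a whole tissue, they miss proteins that act in one cell type, because irrelevant variants swamp the informative few. Testing each cell type's regions separately recovers them.

Phase-locking scores measure how closely a neuron follows an alternating current. A cell firing equally at two opposite points in the cycle scores near zero, however precise its timing, because the contributions cancel. In both methods, merging unlike components erases a strong effect.

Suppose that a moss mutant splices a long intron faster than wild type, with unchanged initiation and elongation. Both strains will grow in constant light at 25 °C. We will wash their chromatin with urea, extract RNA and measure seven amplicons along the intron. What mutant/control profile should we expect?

This measurement also accepts contributions from different sources, whose trends may cancel. Nascent RNA is most abundant at the 5' end. Excised introns (lariats), if degraded 5' to 3', are most abundant at the other, opposing it like the neuron's second peak. Nascent RNA alone predicts a falling ratio, but slowly degraded lariats left on chromatin could level it, falsely suggesting reduced initiation.

Retention is inferred from a single plant gene, so moss needs checking. Unlike genomic regions, these contributions cannot simply be sorted, and must be estimated. Tile total RNA as well and calibrate its control profile. A rise suggests slow degradation, in which case this mutant's total RNA ratio should rise too. With a declining control, a rising ratio would instead indicate slower splicing. Fit both ratio profiles with a lariat term, sharing one retained fraction between strains.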